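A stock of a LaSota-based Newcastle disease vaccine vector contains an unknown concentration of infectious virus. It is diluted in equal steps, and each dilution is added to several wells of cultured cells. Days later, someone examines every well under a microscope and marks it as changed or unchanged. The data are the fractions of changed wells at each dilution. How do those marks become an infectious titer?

A well is marked positive only if it becomes infected and the infection is visible. The chance of a positive mark is therefore the chance of infection multiplied by the chance of recognizing it. The calculation assumes that the second factor is one.

Let x be the log10 reciprocal of the last fully positive dilution, and d the log10 dilution factor. Each drop in positive fraction represents endpoints lying between two dilutions. Assigning those to the midpoint and averaging gives x + d(S − 0.5), where S sums the positive fractions from x onward, inclusive. For an inoculum of V mL:

log10(TCID50/mL) = x + d(S − 0.5) − log10(V).

With n replicates, each overlooked well subtracts d/n. For tenfold steps and eight wells, that is 0.125 log10, or about 25%. More replicates cannot remove a consistent failure to see infection, so the cells matter most.

HEK293 may show only isolated rounding, and DF-1 may show nothing. Adherent Vero in serum-free VP-SFM tends to show aggregates and monolayer disruption. Visibility also depends on the construct, so success with a GFP reporter does not qualify cells for a vaccine. The procedure follows from this.

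1. Seed 15,000 Vero cells per well in 100 µL of glutamine-supplemented VP-SFM.
2. The next day, replace the medium with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin. Include mocks with the same trypsin and the actual construct as a positive control.
3. Incubate at 37°C. On days 4 and 7, score aggregates or disruption absent from mocks.
4. Apply the formula with V = 0.1.

The evidence is narrow and does not separate cell effects from medium effects. Titrate each new construct on triplicate plates across candidate cells and media, and prefer clear, early damage, the highest titer and healthy mocks.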